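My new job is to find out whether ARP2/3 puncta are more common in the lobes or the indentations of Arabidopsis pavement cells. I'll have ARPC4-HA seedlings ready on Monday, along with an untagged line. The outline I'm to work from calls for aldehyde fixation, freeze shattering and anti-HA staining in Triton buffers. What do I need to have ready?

I need the crosslinker MBS. Without it, hands-on experience with ARPC4-HA says I should expect the complex to wash away during staining. I can't take comfort from its surviving 1% Triton in microsomes.

I'll dilute MBS freshly from dry DMSO into buffer free of Tris, glycine and thiols, and pre-fix at 400 µM for 20 minutes. Next comes an hour in 2% formaldehyde, 0.5% glutaraldehyde and 200 µM MBS. Then I'll wash, shatter and permeabilize in 0.1% Triton, treating both lines alike. I'll order the MBS today.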